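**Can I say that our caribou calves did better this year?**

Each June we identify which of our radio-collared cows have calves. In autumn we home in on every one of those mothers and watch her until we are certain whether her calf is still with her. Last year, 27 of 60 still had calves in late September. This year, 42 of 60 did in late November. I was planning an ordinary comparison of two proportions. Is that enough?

Yes, it is. A later date can flatter calf numbers when you classify whichever groups you happen to spot, possibly because mothers join those groups later than other cows. You tracked down every mother on a list fixed in June, so grouping behaviour could not change who entered your sample.

Compare 45% with 70% using Fisher's exact test, and give a confidence interval for the difference. State both dates. Because this year's calves had two extra months in which to die, the comparison, if anything, understates their advantage.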